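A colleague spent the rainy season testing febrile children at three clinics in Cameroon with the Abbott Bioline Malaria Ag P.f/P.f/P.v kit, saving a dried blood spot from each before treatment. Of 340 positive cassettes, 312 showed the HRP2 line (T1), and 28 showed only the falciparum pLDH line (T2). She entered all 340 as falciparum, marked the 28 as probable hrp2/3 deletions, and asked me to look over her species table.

The 28 lone T2 lines come from a country where P. malariae and P. ovale circulate. That pattern appears to be the usual result for both species on this kit, probably because their pLDH shares epitopes with the falciparum enzyme. Her table may therefore overstate falciparum and deletions while hiding two other parasites.

I recommended recoding all 28 as "malaria positive, species unresolved", without even a provisional falciparum label. Overall positives stay at 340, and the falciparum total becomes 312, with coinfection still possible. Keeping the darkest T2 bands as falciparum would not help, since malariae can give a strong line.

Next, she should send the 28 spots for PCR covering all four species. Only those confirmed as falciparum rejoin that total and go on to deletion testing. Children with ovale should be recalled and assessed for relapse prevention.

My review added that the evidence is limited and other laboratories' findings are mixed. She should tabulate line patterns against PCR species to learn whether the cross-reaction holds at her clinics.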